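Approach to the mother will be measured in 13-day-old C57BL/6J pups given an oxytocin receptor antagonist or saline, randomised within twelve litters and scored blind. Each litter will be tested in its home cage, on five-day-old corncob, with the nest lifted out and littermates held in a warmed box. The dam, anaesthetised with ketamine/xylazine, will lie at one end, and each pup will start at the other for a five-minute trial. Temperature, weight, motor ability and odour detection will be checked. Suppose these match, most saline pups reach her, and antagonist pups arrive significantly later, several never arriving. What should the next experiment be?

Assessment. A later arrival would show that the antagonist changes something between being set down and touching the dam. To count as weaker attraction to the mother, it must depend on cues that are hers. General incapacity is an unlikely explanation, since weight, movement and odour detection match. Drift in the dam's condition under ketamine/xylazine is also unpersuasive, because randomisation within litters should spread her gradual cooling across both treatments.

The five-minute limit does distort the scale. A pup that nearly arrives and one that never sets off receive the same score, while quick arrivals bunch near the minimum crossing time. That obscures the size of the effect, but would not create a difference between blindly scored groups.

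The larger uncertainty is what guides the pups. At thirteen days their eyes are closed or barely opening, and five-day-old bedding carries maternal odour throughout the cage, so smell may give only a weak direction. With nest and littermates removed, however, the dam is the only warm, soft object available. A pup seeking heat or shelter would earn the same latency as one seeking its mother. Oxytocin signalling contributes to thermoregulation and huddling, and matching body temperatures show only that the pups are equally warm, leaving open whether they seek warmth equally. This alternative survives every planned check and would change the conclusion.

The next experiment should therefore repeat the drug comparison with two targets, presented in separate, counterbalanced trials: the anaesthetised dam and a clean, furry dummy of similar size, held at her surface temperature. Bedding and starting distance should stay the same, with arrival and time in contact recorded. If saline pups reach both readily and the antagonist delays both, the deficit is probably in general warmth or contact seeking. A clearly larger drug effect with the dam would support a social interpretation. Either outcome is plausible, and there is good reason to settle this before pursuing brain regions or circuits.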